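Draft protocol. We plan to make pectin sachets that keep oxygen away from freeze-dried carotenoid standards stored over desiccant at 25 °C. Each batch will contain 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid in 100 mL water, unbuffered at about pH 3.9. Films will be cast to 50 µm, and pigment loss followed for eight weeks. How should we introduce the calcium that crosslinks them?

Comments. Damp is the usual objection to a pectin wrapper, but these sachets will sit over desiccant.

The open question is how to deliver an ion into an unbuffered mixture whose binding groups are only partly charged. An ion always arrives with a partner, and the choice of partner can move the pH. Near the groups' pKa, a small move changes how many are available to bind.

Here the groups are pectin's carboxyls, with a pKa near 3.5. Calcium chloride, the habitual choice, takes this blend down to about that pH, leaving half of them uncharged. The sachets could then admit more oxygen than they need to, and you would blame the lost pigment on pectin itself.

At the same calcium dose, propionate or acetate brings the pH to 4.4–4.8 and can give a tighter film, probably because more carboxylates can be bridged. Results differ between laboratories, so test this before committing your standards.

1. Dissolve 354 mg anhydrous calcium propionate (1.9 mmol) in 25 mL of the water.
2. Add it gradually to the polymers at 75 °C, and stir vigorously for 30 minutes.
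3. Cool, look for pH 4.4–5.0, cast, and dry at 40 °C for 18 hours.
4. Make controls with 211 mg anhydrous chloride, and compare oxygen permeance multiplied by thickness on dry replicates.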